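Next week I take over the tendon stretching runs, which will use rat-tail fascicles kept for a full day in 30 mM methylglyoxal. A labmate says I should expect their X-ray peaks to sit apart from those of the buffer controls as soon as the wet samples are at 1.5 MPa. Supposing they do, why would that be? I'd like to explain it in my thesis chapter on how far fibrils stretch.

The effect itself is real. A day of this treatment leaves the rat-tail D-period almost 2 nm shorter at that load. As for why, the mechanism is unknown. I could point to cross-linking, since methylglyoxal does cross-link collagen, but I'd be guessing that this is what shortens the period. Nor can I assert that stretching simply undoes the change, because the fibrils may have acquired a different rest length.

Fortunately, the analysis doesn't depend on the cause. A start that is 2 nm lower adds around three points of percentage strain at the same final period, so strain alone won't tell me whether treated fibrils end up longer.

I'll compare the opening frames at equal load and hydration before normalising. Given a sizeable gap, my first move will be to compare absolute D at the tissue's 0.2% offset yield, then use Δextension = ΔD_yield − ΔD₀, subtracting control from treated throughout. The chapter will state the shortening, leave its mechanism open, and show both terms beside strain and stress.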